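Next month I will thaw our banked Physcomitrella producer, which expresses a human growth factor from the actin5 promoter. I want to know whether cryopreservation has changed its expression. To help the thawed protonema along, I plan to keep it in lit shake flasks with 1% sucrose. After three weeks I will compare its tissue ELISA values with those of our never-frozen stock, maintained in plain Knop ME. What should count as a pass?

The natural first move is to feed the recovering moss and blame any shortfall on freezing. That could lead you to discard a sound bank. In an actin5 line where the effect is known, protonema grown in the light with 1% sucrose has no measurable product by two to three weeks. Your line may differ, but your design cannot separate such a loss from freezing damage. A reassuring first-week sample would not settle it, because the sucrose loss appears late. Glucose is no way out either, as it cuts that line's product per gram more than tenfold without detectably helping growth.

1. Thaw three vials using your established recovery procedure, keeping them separate.
2. Once they are growing, transfer them to sugar-free Knop ME in the light. Passage them alongside the never-frozen stock until the cultures consist essentially of new growth.
3. Set the acceptable difference in advance, using your normal variation between runs and your production needs.
4. Start three flasks from each vial and three from the reference. Match inoculum weight, tissue age, volume, shaking and light, and give none of them sugar.
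5. Harvest all flasks on the same day. Weigh and extract the tissue identically, and assay the extracts together against one standard curve.
6. For each vial, divide mean product per gram by the reference mean. Compare biomass separately, so that slow recovery is not confused with weak expression.
7. If a ratio falls outside your limits, repeat after another passage before rejecting that material.

For later production, try 10 µM NAA against an untreated control, since this auxin raises yield in actin5 moss. The stability check itself does not need it.

Take the sucrose out of this experiment, and pass the bank if the thawed cultures fall within your preset limits in the shared sugar-free medium.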